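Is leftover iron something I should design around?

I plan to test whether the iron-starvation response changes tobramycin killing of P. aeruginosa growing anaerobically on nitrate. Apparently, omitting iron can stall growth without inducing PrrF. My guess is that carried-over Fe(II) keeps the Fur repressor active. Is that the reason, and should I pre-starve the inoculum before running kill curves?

The effect is real in at least one strain, but carry-over is only a candidate explanation. The cells might instead be too unhealthy to respond. Pre-starvation merits a pilot, though it has not been shown to work.

In that system, calprotectin in replete medium strongly induces PrrF and permits growth, which matters because arrest can itself alter killing. Experience differs across labs, so compare PrrF at 8 h in replete, iron-omitted and calprotectin-treated (10 µM heterodimer) triplicates. Run your kill curves with omission if it strongly induces PrrF, and with calprotectin if only that does.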